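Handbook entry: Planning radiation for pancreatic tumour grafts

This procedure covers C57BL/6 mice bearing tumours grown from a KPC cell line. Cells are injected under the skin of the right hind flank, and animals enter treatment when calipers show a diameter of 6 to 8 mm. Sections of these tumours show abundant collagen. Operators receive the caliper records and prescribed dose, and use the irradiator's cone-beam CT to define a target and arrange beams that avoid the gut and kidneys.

Pancreatic tumours need contrast when they lie inside the abdomen, among organs of nearly equal density. For spontaneous KPC tumours, Fenestra LC given intravenously a day ahead can supply it through slow uptake. These grafts sit under the flank skin, where air and the body wall already define them. Plan on an ordinary scan without contrast.

1. Inspect and measure the tumour on the day of treatment. This confirms that the animal is within welfare limits and provides a size against which to check the contour.
2. Anaesthetise the mouse, keep it warm and secure it with the tumour facing up and away from the trunk. Take most care here, because positioning largely decides how much normal tissue the beams cross.
3. Acquire a cone-beam CT with the standard preset and log the imaging dose. The boundary between skin and air is sharp, so extra projections would add dose for little benefit.
4. Contour the bulge in all three planes. Follow the skin on the outside and the fat plane or curve of the body wall on the inside, so that the base is included.
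5. Compare the contour with the caliper readings. They should roughly agree, allowing for skin thickness. If they do not, palpate the base and review the deep edge, where muscle is easily included.
6. Place the isocentre in the middle of the mass and choose a collimator that covers it with the usual margin. The margin allows for breathing and small setup errors.
7. Arrange opposed beams tangential to the body wall and calculate the dose. Review both paths before treating, since the purpose of this geometry is to keep bowel and kidney outside the field.
8. Deliver the treatment and watch the mouse until it recovers. Rescan before every later fraction, because loose skin lets the tumour shift relative to the skeleton.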